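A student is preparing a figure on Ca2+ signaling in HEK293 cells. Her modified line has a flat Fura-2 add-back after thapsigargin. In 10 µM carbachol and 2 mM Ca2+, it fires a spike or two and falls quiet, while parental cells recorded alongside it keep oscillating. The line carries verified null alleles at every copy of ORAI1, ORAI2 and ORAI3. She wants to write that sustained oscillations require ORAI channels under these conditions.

The interpretation follows from the cell's Ca2+ balance. Each spike releases stored Ca2+, of which some is recaptured and some is pumped out. Over one cycle:

Change in cell Ca2+ = amount entering − amount extruded.

Spiking can continue only while entry replaces the loss well enough to keep stores ready for release. A flat add-back establishes something different:

Entry rate < detection limit.

Both conditions can hold if the required entry lies below that limit. This is the likely reason that cells expressing dominant-negative pore mutants sometimes keep oscillating despite flat add-backs. They retain native ORAI subunits, so some channels may conduct, and complete block must be checked against a zero-entry reference.

The student's cells lack all three isoforms. There are no native subunits left to conduct, and ORAI entry is zero by genotype. Each spike therefore draws down the stores, predicting a few spikes at most, as she sees.

Her line is itself the zero-entry reference, already recorded beside controls. She can report response fractions per coverslip and frequency among oscillators, and keep her conclusion as written.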